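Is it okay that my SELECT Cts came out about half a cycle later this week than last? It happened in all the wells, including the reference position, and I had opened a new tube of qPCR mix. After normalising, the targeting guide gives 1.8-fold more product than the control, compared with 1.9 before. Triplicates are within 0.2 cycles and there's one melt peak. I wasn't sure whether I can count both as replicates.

Yes, that's fine, and you can count both. A half-cycle shift across all wells, including the reference position, is what you might expect from a new tube of mix or a slightly different threshold, and it cancels out on normalisation. Your 1.8-fold and 1.9-fold results agree very well, and the tight triplicates and single melt peak give no reason for concern.

They count as two biological replicates if the RNA came from separate transfections or independently treated cultures. If you assayed the same RNA twice, they are technical repeats, so average them into one value.

Calculate each fold change against the control on its own plate rather than pooling raw Cts. For statistics, aim for at least three biological replicates and use the normalised Ct differences, with each set of triplicate wells averaged first.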